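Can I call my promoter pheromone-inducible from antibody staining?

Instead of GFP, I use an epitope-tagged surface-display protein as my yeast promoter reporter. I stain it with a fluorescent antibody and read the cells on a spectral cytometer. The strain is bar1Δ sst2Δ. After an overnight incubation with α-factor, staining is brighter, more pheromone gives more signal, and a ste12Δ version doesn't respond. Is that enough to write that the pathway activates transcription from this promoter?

Best answer: Not yet. In strains like yours, pheromone can roughly triple or quadruple reporter per cell even from constitutive promoters, and that increase also depends on dose and Ste12.

Display the same protein from PGK1 and TDH3 promoters in matched strains and treat them alongside yours. Subtract the background of equally treated, stained, reporter-free cells, divide by linear side scatter, and take treated over untreated. The controls should land near one. If they do and your promoter clearly exceeds them, you have evidence of induction worth confirming by RT-qPCR.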